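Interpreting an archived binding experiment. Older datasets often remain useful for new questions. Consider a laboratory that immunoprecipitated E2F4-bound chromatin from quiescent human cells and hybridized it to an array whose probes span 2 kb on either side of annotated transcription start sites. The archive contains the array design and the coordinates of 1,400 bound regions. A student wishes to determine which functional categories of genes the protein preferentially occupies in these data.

Assign each region to the gene with the nearest start site and carry out an ordinary enrichment analysis. Use the genes represented on the array as the background, account for any substantial differences in probe coverage, and control the false discovery rate across categories.

More elaborate assignment is worthwhile when a genome-wide experiment yields many peaks over 5 kb from a start site. These may mark enhancers that act beyond the adjacent gene. In that setting, one uses supported enhancer-gene links, preserves the original enhancer boundaries, and gives all unlinked peaks to the nearest gene so that gaps in the catalog do not erase signal.

The present array, however, measures only sequence within 2 kb of start sites. Every detected region is therefore promoter-proximal and would go to its nearest gene even under the more elaborate scheme. Building an enhancer map would change no assignment. The student can proceed with the standard analysis and describe the findings as the functions associated with E2F4 binding at the assayed promoters.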